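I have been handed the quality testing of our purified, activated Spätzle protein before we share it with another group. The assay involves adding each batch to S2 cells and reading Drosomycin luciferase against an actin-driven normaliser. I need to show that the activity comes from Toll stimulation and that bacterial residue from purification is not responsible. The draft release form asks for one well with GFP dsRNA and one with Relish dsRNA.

What would a clean batch do in the Relish well? With a Spätzle construct, this reporter needs both Relish and Dorsal in S2 cells, even though upstream Imd components are dispensable. If purified protein behaves likewise, that form would have me discard good material as contaminated.

I need to separate the pathways higher up, so I will use MyD88 as the knockdown that should block and Imd as the one that should not. Other groups' findings are mixed, and my stimulus is delivered differently, so I must calibrate first. I will test those two alongside Dorsal, Dif, Relish, PGRP-LC, Tab2 and Kenny.

Taking R as reporter over normaliser, I will calculate 100 × R(knockdown) / R(GFP with protein). GFP wells given buffer will show complete loss. I also need to see my Imd-side dsRNAs suppress an Attacin A reporter after four hours with heat-killed E. coli.

A batch whose activity needs MyD88 and survives working Imd dsRNA behaves as a Toll stimulus. If upstream Imd knockdowns reduce it, I will investigate contamination.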